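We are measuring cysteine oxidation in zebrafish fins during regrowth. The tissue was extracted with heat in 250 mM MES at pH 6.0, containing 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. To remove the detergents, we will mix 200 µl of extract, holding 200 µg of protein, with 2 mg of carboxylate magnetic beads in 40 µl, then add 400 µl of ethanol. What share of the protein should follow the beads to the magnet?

Begin with the protein's state. Heat and SDS have unfolded it, so native solubility no longer applies. Ethanol then reaches 400/640, or about 63%, probably loosening SDS and aggregating the chains while concentrated MES screens charge. Repulsion therefore predicts little, and roughly 90% or more should bind with the pH left at 6.0. This is SP3 capture.

Whatever escapes remains in the liquid, so captured fraction = 1 − (supernatant concentration × 640 µl)/200 µg. Confirm this with matrix-matched standards, since experience comes mainly from albumin and mammalian lysates.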